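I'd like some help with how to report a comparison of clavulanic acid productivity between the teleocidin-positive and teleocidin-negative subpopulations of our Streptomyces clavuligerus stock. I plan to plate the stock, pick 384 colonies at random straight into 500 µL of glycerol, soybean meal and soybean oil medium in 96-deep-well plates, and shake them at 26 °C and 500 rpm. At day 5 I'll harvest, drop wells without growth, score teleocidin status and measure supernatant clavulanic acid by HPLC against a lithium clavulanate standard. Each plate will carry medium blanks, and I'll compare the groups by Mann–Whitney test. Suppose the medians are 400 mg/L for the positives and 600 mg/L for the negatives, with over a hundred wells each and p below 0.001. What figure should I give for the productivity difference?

Let's start with what the HPLC sees, which is the intact clavulanic acid left in the supernatant on day 5. That is everything made, minus everything degraded, divided by the remaining volume. Evaporation could raise it, but we would need one group to lose about a third more of its volume than the other. With random picking, edge wells should fall in both groups, so we can set that aside.

Now suppose both types make clavulanic acid equally fast per unit biomass. Could we still get 400 and 600? We could if one type gives larger colonies, transfers more mycelium or starts growing sooner. Random inoculum variation averages out over a hundred wells, but variation linked to type does not. We would need roughly a 1.5-fold difference in producing biomass or time, such as two days of production against three. That is quite plausible from picked colonies, and dropping empty wells does not correct it.

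Degradation adds to this. Clavulanic acid is unstable in broth, especially as pH and ammonium rise after the carbon runs out. With a rough half-life of one to two days, a culture that stopped at 600 mg/L would reach 400 in about 14 to 28 hours. The positives could therefore have reached the same peak earlier and be on the way down. The blanks and standard would look fine, and the small p value would only confirm that the endpoints differ.

So we should write that the median day-5 titre was 200 mg/L, or 33%, lower in teleocidin-positive cultures (400 versus 600 mg/L), adding group sizes and a confidence interval. We cannot give an intrinsic productivity difference from these data, and dividing by five days only rescales the titre. To get one, we would regrow several isolates of each type from matched seed cultures and follow titre, pH and biomass daily, using a measure such as DNA because soybean solids confound optical density and dry weight. We would then compare rates per unit biomass while titres are rising.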